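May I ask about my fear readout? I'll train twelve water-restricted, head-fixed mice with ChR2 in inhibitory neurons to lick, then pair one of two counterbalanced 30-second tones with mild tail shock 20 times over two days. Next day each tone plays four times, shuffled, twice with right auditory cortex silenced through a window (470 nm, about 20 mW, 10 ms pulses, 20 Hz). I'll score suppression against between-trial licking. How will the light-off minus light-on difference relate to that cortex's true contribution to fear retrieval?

Let's suppose we get the wrong answer and work backwards. The flashes might distract the mice, or silencing might alter licking, and our between-trial baseline would miss both because the light is off. But we also illuminate the unshocked tone. Any general effect large enough to distort the result should appear there, so we can subtract it. Silencing one auditory cortex is also unlikely to disable licking.

What could escape that comparison? A novel flicker might disrupt retrieval of the shocked tone specifically, while the safe tone has little fear to lose. That would exaggerate the cortical contribution. It would have to compete with a 30-second cue reinforced 20 times, though, and novelty tends to interrupt licking rather than restore it. I'd expect a modest effect at most. Shielding the window and using a masking light are cheap protection, and opsin-negative mice would test it directly.

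We could also miss a real effect if licking stays at zero despite reduced fear. That matters if light-off suppression is nearly complete, which we can see in the raw rates. Shuffling keeps extinction from consistently favouring either condition.

So we can reasonably read the difference as an approximate measure of how much retrieval acutely depends on right auditory cortex. We should see less suppression with light for the shocked tone if it contributes, with little change for the safe tone. The left cortex and thalamic routes to the amygdala remain available, so a small difference would not show that this cortex normally plays no part.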